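When does a winner owe its place to something irrelevant? Gene-silencing RNAs are ranked by how much they dim a fluorescent gene joined to their target. Those aimed far from that gene tend to look weaker, possibly because protein production continues after a distant cut. Position gets counted as potency.

Psychologists, meanwhile, rank people on learning to ignore a distracting spot on a screen. The easily distracted have most room to improve, and so can pass for gifted learners. The mechanisms differ, but each contest has a hidden head start.

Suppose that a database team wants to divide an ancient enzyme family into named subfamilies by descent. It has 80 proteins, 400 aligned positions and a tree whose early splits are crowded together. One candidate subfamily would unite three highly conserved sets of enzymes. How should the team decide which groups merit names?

The obvious judge is statistical support, but that is another score applied to unequal contestants, and it will favour whichever has an incidental advantage. In trees, the head start can probably come from changing slowly. Fast-changing sequences get drawn together, leaving the least diverged to cluster on what they retain from everyone's ancestor. The team could name a strongly supported subfamily that never existed, even after discarding its longest branches.

It should therefore rank divergence separately from the tree. One measure counts each protein's private changes at otherwise constant positions. Another adds 100 random sequences, singly, to parsimony analyses, where they tend to join divergent branches. Remove groups receiving at least 5%, a rule of thumb, and repeat for around four rounds. If the candidate simply collects the slowest proteins, withhold its name pending independent evidence, such as shared intron positions.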